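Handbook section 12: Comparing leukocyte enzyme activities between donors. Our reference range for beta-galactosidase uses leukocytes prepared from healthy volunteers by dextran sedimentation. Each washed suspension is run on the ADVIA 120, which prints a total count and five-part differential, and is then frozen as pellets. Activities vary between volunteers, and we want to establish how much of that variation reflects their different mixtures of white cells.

1. Count each donor's untouched blood first, because the automated differential is valid at this stage.
2. Keep isolation gentle and consistently timed, since some lysosomal enzyme escapes during handling.
3. Take only the baso-channel total from the suspension's printout, because that channel reads nuclei and is unaffected.
4. Obtain the differential from lineage-marker flow cytometry or a stained cytospin before freezing. This step matters most. Even gently isolated neutrophils release myeloperoxidase, and the analyser reads some of these paler cells as monocytes, with or without a flag. Flow cytometry measures the small monocyte fraction more precisely.
5. Express activity per million leukocytes, because residual red cells supply most of the protein.
6. Regress activity on the granulocyte and monocyte fractions from step 4. Monocytes carry roughly two to five times the activity of lymphocytes, so false monocytes would distort the adjustment.

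Evidence for the misclassification comes from one laboratory and gives no rate. Check your preparations for a neutrophil cloud lying further left in the peroxidase plot than it does in whole blood.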